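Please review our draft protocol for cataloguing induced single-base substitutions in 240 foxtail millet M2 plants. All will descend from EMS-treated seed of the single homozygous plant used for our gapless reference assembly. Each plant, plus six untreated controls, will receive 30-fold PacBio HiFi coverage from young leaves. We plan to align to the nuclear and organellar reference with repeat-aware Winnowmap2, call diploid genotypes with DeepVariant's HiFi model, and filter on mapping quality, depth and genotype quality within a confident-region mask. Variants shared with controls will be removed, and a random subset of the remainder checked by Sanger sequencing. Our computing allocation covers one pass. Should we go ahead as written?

With only one computing pass, I need to look for an error that would run through the whole catalogue. The obvious candidate is pre-existing variation being counted as induced. But every plant descends from the homozygous individual used for the assembly, so there is no seed-lot or cultivar difference to confuse things. Assembly errors should appear in the controls and be removed. At any residual heterozygous site, the chance that six independent selfed progeny all lack the alternative allele is only about one in four thousand.

Chimerism would undermine diploid calling in M1 leaves, but these are M2 plants, each grown from a single zygote. Inherited mutations will be heterozygous or homozygous throughout, and foxtail millet is diploid. At 30-fold coverage I expect about fifteen reads supporting a heterozygous change, which is ample. Siblings may share real mutations, and the protocol keeps those because it subtracts only variants found in controls.

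Misplaced reads could produce convincing false substitutions in repeats or nuclear copies of organellar DNA. Long accurate reads, a gapless parental assembly and inclusion of the organellar genomes remove most of that risk, while the mapping filters and mask handle the remainder. The catalogue will describe the callable genome, which should be most of it.

That leaves DeepVariant's training on human data. I would worry more with a polyploid or a highly divergent reference, but isolated substitutions in a diploid aligned to its own parent are an easy case. HiFi errors are mainly homopolymer indels, whereas EMS mainly produces G:C to A:T transitions. With a typical treatment I would expect hundreds to thousands of mutations per plant, far above the spontaneous background. The random Sanger sample will estimate the false-call rate, and any tightening of filters can be done on the existing calls without another alignment or calling pass.

I see no remaining risk large enough to justify changing the protocol, so I would go ahead as written.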